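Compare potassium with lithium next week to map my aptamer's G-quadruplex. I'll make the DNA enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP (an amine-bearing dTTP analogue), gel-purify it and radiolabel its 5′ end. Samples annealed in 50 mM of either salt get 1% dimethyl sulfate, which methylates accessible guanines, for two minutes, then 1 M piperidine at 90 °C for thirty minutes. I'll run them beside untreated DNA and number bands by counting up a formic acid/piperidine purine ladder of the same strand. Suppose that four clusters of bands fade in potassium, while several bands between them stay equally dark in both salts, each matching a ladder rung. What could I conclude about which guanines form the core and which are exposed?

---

The fading clusters fit a quadruplex, because guanine N7 is hydrogen bonded within a quartet and so escapes methylation. Lithium may permit some folding, but that would mostly shrink the contrast, and we have a visible one. Unequal loading is also an unlikely explanation when neighbouring bands stay equally dark.

Calling those steady bands exposed guanines requires that cleavage happens only at methylated guanine. Adenine contributes a little, but the larger unknown is that every thymine position now holds aminoallyl-uracil. That base carries a nucleophilic amine and a double bond conjugated to the ring, and we cannot assume it shares thymine's resistance to thirty minutes in molar piperidine at 90 °C. Addition to a pyrimidine ring can lead to ring opening, base loss and strand scission. Even slight lability would matter, because footprinting deliberately cuts each guanine in only a few percent of molecules. A similar yield at modified uracils would give equally strong bands, and since piperidine acts on denatured DNA, they would look the same in both salts.

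Would our controls catch that? Untreated DNA never meets hot piperidine, so it would look clean. The purine ladder does meet it and contains the same modified bases, so it would acquire the same extra bands. Matching a rung would then prove little, and counting every rung as a purine would shift our numbering, potentially assigning even the protected clusters to the wrong guanines.

We could therefore conclude, with reasonable confidence, that potassium protects four tracts consistent with a quadruplex, but we could not yet number the core guanines or call the steady bands exposed ones. I think cleavage at the modified uracils is a substantial risk, although its extent is uncertain. Next week's gel should include the same strand treated with piperidine alone, without dimethyl sulfate or formic acid. Any bands appearing there can be matched to the known modified positions, letting us renumber the ladder and count only signal above that background as guanine exposure.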